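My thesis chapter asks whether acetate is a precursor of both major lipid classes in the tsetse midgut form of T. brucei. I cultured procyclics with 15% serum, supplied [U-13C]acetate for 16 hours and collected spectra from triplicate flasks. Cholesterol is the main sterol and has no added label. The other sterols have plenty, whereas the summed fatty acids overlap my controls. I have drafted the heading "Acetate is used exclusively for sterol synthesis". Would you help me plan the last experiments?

Test that heading before keeping it, because these cells can put nearly equal amounts of acetate into both classes and still give your spectra. Fatty acids outweigh sterols five- to tenfold, partly through uptake from serum. Equal incorporation thus produces a much smaller rise over natural 13C.

Start by dividing an independent estimate of incorporated tracer carbon by measured fatty acid carbon. If the quotient is comparable to your control scatter, make radiolabelling your final experiment, since 14C has virtually no background.

Give about 10^8 cells 10 µCi of [1-14C]acetate in 5 ml of your usual medium with 4 mM acetate for 16 hours. Heat the extracted lipids in 40:1 methanol and sulfuric acid for an hour at 80°C, then run thin-layer chromatography. Convert the ester and sterol counts to nmol using the medium's dpm per nmol of acetate, and express them per hour per 10^8 cells.

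Your spectra still identify which sterols are made, but describe the fatty acids as below detection. Dilution is the likely explanation rather than a proven one, and a delipidated-serum culture would help you check it.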